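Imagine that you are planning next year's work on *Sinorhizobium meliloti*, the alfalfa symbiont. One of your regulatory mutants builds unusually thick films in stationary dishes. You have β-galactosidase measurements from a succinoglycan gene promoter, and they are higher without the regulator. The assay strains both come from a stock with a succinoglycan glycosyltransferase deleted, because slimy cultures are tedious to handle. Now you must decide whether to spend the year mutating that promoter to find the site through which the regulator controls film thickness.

Look at that missing glycosyltransferase. Your thick films came from cells that can make the polysaccharide, and your promoter readings came from cells that cannot. You are about to stake a year on the regulator behaving identically in both.

You may object that the control has the deletion too. That takes care of whatever the deletion does by itself. It leaves in anything that happens only when the two mutations meet, and such an interaction can turn almost nothing into an apparent doubling. You could map the whole promoter in pursuit of an effect that contributes little to your films.

So, before any mapping, build a wild type and a regulator mutant with complete matrix genes and the same single-copy reporter. This is the step that matters most. Grow them together with your two old strains, in stationary dishes, using the medium and temperature that gave the phenotype.

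Then deal with the slime by hand. Collect film and liquid, disperse them thoroughly, and measure OD600 on what you actually assay. If lumps remain, compare with total protein, because too low a biomass reading gives too high an activity. For Miller units, subtract 1.75 times OD550 from OD420, multiply by 1000, and divide by the product of minutes, millilitres and OD600.

Now divide intact mutant by intact wild type, and give the confidence interval and absolute difference. Next, run a two-way ANOVA on the log activities of all four strains. Its interaction term tells you whether the backgrounds agree. If they agree within narrow limits, you may map in the easy strains. If they do not, verify your strains and normalisation and trust the intact value. And if that value is near one, investigate other outputs, since a film can need a polysaccharide whose transcription your regulator leaves alone.

I cannot tell you which outcome you will get. The warning rests on one regulator and promoter in a different bacterium, which is why you check.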